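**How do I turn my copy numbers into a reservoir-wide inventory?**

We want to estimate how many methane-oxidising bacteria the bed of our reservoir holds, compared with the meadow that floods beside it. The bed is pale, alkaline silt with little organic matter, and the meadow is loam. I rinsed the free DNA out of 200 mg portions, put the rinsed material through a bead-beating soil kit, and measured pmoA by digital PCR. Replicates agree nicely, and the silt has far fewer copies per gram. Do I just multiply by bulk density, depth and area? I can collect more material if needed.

**Best answer**

Each of your numbers is the copies present multiplied by the fraction that survived extraction, and that fraction depends on the material. Even at 200 mg, solids in the bead tube can cost more DNA than their attached cells supply, perhaps by binding it or shielding cells. Your silt could be losing nearly everything, very reproducibly. Before scaling up, try lysing its cells away from the particles.

1. To 200 mg, add 800 µL of 0.12 M sodium phosphate (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone. Mix gently for 5 minutes, chill, and mix for another 5.
2. Spin at 500×g for 10 minutes at 4 °C and save the supernatant.
3. Wash and spin twice more with 400 µL of buffer, pooling the supernatants.
4. Spin the pool at 10,000×g for 30 minutes at 4 °C. Free DNA stays in the liquid and can be purified without lysis.
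5. Bead-beat just the cell pellet in kit lysis buffer.

Loam may benefit from keeping its solids. Start it with 5-minute washes in phosphate-buffered saline, first with 5 mM EDTA, then with 0.125% trypsin followed by inhibitor. Spin as above, but lyse cells and solids together.

Labs disagree about the benefit, so test both materials in replicate. Add about 10^7 copies each of distinguishable gram-positive cells, gram-negative cells and free DNA, and wait 15 minutes. With identical buffers, extract pellet, solids and both combined. Measure each spike's unique single-copy target in the cellular and free fractions, diluting to check inhibition.

Recovery (%) = 100 × copies/µL of eluate × elution volume ÷ copies added.

Wherever the combination yields less than the pellet, omit the solids or extract them separately. Compare native 16S yields and profiles too, since fresh spikes probably detach more easily than residents. Then remeasure pmoA and build your inventory.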